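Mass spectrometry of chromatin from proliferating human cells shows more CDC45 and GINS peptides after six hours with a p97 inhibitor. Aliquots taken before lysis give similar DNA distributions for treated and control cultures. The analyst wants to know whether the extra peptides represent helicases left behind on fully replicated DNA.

Phase fractions arise from phase durations relative to the whole cycle. Multiply every duration by the same factor, as p97 inhibition appears to do, and that factor cancels. DNA gained per hour, however, is divided by it.

Therefore, pulse parallel cultures with EdU before treatment, wash, and follow undivided labelled cells by cytometry. Their replicated fraction is (mean DNA − G1 peak)/(G2 peak − G1 peak), initially about 0.5. If controls approach 1 while treated cells lag, the peptides may come from stalled forks as well as terminated ones.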